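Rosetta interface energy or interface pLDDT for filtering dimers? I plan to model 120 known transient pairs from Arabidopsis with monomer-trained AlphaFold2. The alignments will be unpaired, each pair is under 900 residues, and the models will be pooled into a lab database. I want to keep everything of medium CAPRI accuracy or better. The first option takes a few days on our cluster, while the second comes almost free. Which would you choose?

Best answer: Look at where you are drawing the line. You need to tell fair predictions from bad ones, and a program's estimate of its own reliability can blur that boundary even when it picks out excellent predictions easily.

Your fair predictions are the medium-accuracy dimers. A strict pLDDT cutoff risks leaving them out of the database, and a lenient one risks admitting wrong poses. Those wrong poses often have chains that hardly meet, which is probably why a measure of physical interaction helps.

I would spend the cluster time. Energy can make this distinction better, whereas interface pLDDT is little better than pTM and comes close to energy only for high-accuracy models. Remove clashes first with FastRelax, holding backbone and side chains to their starting coordinates and disabling constraint ramping. Score with InterfaceAnalyzer and REF15, put the most negative cross-interface energies first, and provisionally keep those at or below −16 Rosetta units. Not every lab sees this advantage, so try both filters on comparable solved pairs and set your final threshold there.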